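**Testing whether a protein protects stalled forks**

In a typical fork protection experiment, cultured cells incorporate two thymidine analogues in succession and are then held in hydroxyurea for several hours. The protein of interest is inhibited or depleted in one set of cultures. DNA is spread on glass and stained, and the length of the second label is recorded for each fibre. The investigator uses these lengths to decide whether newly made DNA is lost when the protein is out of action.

Unchanged lengths alone cannot establish protection, because a tract still stains when just one labelled strand survives. To remove such strands, permeabilise the cells and digest with S1 nuclease (20 U/mL, 30 minutes, 37°C) before spreading. Run every condition with and without enzyme, and with and without 50 µM mirin during stalling. Shortening relative to matched controls that requires S1 and is prevented by mirin supports hidden MRE11-dependent degradation. Gaps are also cleaved, so verify nascent strand exposure by non-denaturing IdU staining. Evidence is limited to RAD52-impaired cells, and each new system needs its own replicates.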